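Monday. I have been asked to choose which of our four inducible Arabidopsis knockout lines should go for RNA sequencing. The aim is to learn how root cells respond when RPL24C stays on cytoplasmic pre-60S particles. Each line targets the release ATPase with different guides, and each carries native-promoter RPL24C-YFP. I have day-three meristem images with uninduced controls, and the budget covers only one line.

Most people would pick whichever line gains the most cytosolic RPL24C-YFP, following yeast and human precedent. I could discard every working knockout that way. In Arabidopsis, that signal is already high and drops during a block, even as the particle-bound pool grows.

I need a normally nucleolar factor whose release depends on RPL24C leaving, so I will cross in YFP-NOG1-1. Using matched settings on day three, I will shortlist lines whose background-subtracted cytosolic mean exceeds that of controls. Before ordering sequencing, I want mass spectrometry confirming RPL24C enrichment in cytosolic 60S fractions.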